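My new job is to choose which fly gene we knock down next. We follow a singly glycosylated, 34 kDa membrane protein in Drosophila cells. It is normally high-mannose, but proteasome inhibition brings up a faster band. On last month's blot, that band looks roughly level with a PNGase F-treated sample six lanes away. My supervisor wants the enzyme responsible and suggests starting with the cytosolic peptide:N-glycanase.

Calling that band sugar-free could send me after the wrong gene. The glycanase removes the entire glycan, whereas cytosolic ENGase leaves one GlcNAc, and a rough match across six lanes fits either.

I can make a marker for each outcome from the normal protein. Complete PNGase F digestion gives the bare form, and complete Endo H digestion gives the one-sugar form. That extra 0.2 kDa can produce a visible upward shift at 34 kDa, though the precedent is a single protein.

So I will run Endo H, PNGase F and the inhibitor sample next to each other, lightly loaded, and repeat the blot. Everything depends on whether the first two separate. If they do, alignment with PNGase F favors the glycanase, while alignment with Endo H favors ENGase or other extensive trimming. If they do not, the blot cannot rank the candidates.

I will also treat the inhibitor sample with PNGase F. A drop in the fast band would reveal remaining glycan, but no drop settles nothing, since a lone GlcNAc resists the enzyme.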